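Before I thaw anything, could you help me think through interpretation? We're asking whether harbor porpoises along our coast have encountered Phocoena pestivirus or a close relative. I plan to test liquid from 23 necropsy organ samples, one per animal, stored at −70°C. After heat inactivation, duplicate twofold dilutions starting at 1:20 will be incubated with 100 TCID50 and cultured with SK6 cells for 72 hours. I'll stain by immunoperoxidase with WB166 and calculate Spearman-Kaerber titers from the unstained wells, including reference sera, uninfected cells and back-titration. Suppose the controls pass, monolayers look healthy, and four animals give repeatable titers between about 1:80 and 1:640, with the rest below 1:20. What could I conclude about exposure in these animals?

Your reference sera and your samples differ in more than antibody content. Organ liquid contains hemolysis products, enzymes and decomposition products, and any of these might suppress infection, leaving an unstained well that looks like neutralization. Serum controls and back-titration would not reveal that.

To explain your result, though, an inhibitor would have to survive heating, work at dilutions of 1:80 to 1:640, leave the cells healthy and be undetectable at 1:20 in nineteen other carcasses. Nonspecific inhibition usually appears at the lowest dilutions, often with toxicity, and your negatives are a reasonable comparison for the matrix. It is therefore an unlikely explanation, unless the four positives share an organ type or state of decay that the others lack. Your necropsy records can settle that.

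The other difference is that organ liquid contains a variable, usually lower, concentration of antibody than serum, with some lost after death. That error does not cancel between animals, and could easily shift a titer severalfold. It would mostly hide weak positives, however, and would not create strong ones.

Neutralization also cannot separate antibodies to this virus from those to an antigenically close relative, but your question already allows for that.

You could reasonably conclude that four of the 23 animals, about 17%, had neutralizing antibodies indicating exposure to Phocoena pestivirus or a close relative. If any is a nursing calf, its antibodies could be maternal. Report the values as organ-liquid titers, and describe the other nineteen as having no detectable neutralizing antibody, since weak responses, recent infection or immunotolerant persistent infection could all read negative. The result supports circulation among these porpoises, but it does not date the exposure, show active infection or give the prevalence in the living population.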